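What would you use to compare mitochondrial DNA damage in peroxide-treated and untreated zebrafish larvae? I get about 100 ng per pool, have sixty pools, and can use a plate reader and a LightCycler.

I'd use long amplicon PCR with a PicoGreen endpoint readout on your plate reader. Lesions block the polymerase, so damaged DNA yields less product, and 100 ng is enough.

1. Quantify the DNA with PicoGreen and dilute every pool equally. Avoid vortexing, because shearing looks like damage.
2. Amplify roughly 10 kb of mitochondrial DNA with published zebrafish primers and a long range polymerase, using 5 to 10 ng in duplicate.
3. Choose the cycle number in a pilot, starting around 18 to 24. A half input control should give 40 to 60 percent of the signal, and a gel should show one band.
4. Measure a mitochondrial target of about 100 bp on the LightCycler to correct for copy number.
5. Subtract blanks and normalize the long product to the short. Lesions per amplicon equal the negative natural log of the treated to control ratio.

Balance treatments across plates, include a common control on each, and treat pools as your replicates. If you are still collecting, freeze larvae immediately after exposure, since repair is quick.

If the long PCR proves unreliable, amplicons of 1 to 3 kb on the LightCycler are easier but less sensitive. For oxidized purines specifically, compare aliquots with and without Fpg digestion, since polymerases bypass much of that damage.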